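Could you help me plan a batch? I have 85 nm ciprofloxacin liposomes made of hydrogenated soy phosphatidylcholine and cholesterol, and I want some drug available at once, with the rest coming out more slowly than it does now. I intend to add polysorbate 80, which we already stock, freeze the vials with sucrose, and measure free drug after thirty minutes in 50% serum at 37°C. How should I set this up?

A thirty-minute reading combines drug already free with drug released during incubation. Freeze-thaw roughly halves early release from your vesicles, while polysorbate 20 or Brij 30 added beforehand mainly supplies a burst. Skip polysorbate 80, which in bench experience leaves agglomerated lipid despite sucrose. Use 4:1 sucrose to lipid by weight and 0.05–0.1% polysorbate 20, equilibrate thirty minutes, and freeze in liquid nitrogen. After thawing, measure percent free drug at zero (R0) and thirty minutes (R30). Report R0 as the burst and 100 × (R30 − R0)/(100 − R0) as the rate.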